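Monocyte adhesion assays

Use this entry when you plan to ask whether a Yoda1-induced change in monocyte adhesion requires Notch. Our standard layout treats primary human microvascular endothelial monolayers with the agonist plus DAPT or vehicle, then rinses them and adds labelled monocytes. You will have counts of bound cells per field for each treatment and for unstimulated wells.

1. Measure endothelial calcium with every inhibitor and its vehicle, at the adhesion assay's doses and timing. DAPT given with 0.5 µM Yoda1 lowers this signal in static cardiac microvascular cultures, by about 30% on limited evidence, and other conditions need checking. A modest adhesion difference alone therefore cannot implicate Notch.

2. For that measurement, load 2 µM fura-2-AM for one hour, wash for 30 minutes and record a 60-second baseline before Yoda1. Compare baseline-subtracted 340/380 areas, with agonist-free wells to reveal drift.

3. Run 5 µM GI254023X through both assays, because this ADAM10 inhibitor suppresses Notch1 cleavage in the cardiac cultures without detectably disturbing calcium.

4. Confirm inhibition by blotting cleaved Notch1 after 30 minutes of 0.2 µM Yoda1. Normalise to the shared vehicle, since both drugs lower the basal band.

5. Try NOTCH1 knockdown before naming Notch1, as both proteases cut other substrates. Recheck calcium afterwards.

6. If DAPT spares calcium, regard this confound as unlikely. Otherwise, require a calcium-sparing blocker to reduce the adhesion response too, and log a DAPT-only effect as inconclusive.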